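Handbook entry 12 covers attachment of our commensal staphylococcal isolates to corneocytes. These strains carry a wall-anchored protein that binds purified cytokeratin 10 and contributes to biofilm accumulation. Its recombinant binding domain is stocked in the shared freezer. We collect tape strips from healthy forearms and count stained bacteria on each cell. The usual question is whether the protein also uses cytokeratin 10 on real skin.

1. Block with ClfB N2N3, which also binds cytokeratin 10. Our protein's own domain may self-associate and recruit bacteria, leaving counts unchanged even without added zinc.
2. Include buffer, our domain and a nonbinding relative, matching protein molarities, to reveal nonspecific effects.
3. Record the clumped fraction beside every total, because steady counts with new clumps cannot exclude the ligand.
4. Report specific ClfB inhibition as ligand sharing, since ClfB has several targets.
5. Check whether our immobilised domain captures only adhesin-positive bacteria, because the bridging explanation is unproven.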